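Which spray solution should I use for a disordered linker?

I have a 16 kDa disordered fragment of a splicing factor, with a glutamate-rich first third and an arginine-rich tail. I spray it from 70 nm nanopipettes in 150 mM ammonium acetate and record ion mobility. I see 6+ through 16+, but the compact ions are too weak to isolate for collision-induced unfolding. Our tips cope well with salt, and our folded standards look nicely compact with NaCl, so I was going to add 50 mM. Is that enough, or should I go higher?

Leave out the NaCl and drop to about 20 mM ammonium acetate, provided the protein stays soluble.

Your acidic and basic regions can attract each other and hold the chain compact. Dissolved ions, including ammonium and acetate, screen that attraction. The chain opens in solution and sprays as more highly charged, more extended ions. Sodium adducts do too little to reverse this, so your folded standards are a poor guide.

1. Map the charges along the full construct to confirm the opposing regions. Chains dominated by like-charge repulsion, or ones that bind metals specifically, may respond the other way.

2. Calculate the ionic strength, I = ½Σcᵢzᵢ², from every ion's concentration and charge. You are at 150 mM now, and your proposal would take you to 200 mM. Lowering this number matters most.

3. Treat a change of buffer chemistry as a separate test. Tris-HCl may favour compact ions and phosphate may favour extended ones, in ways that ionic strength alone cannot predict.

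4. Record mobility for every charge state at 20 and 150 mM, with the same tip size and gentle source settings.

5. Normalise each state's collision cross section (CCS) distribution to unit area, multiply it by that state's share of the spectral intensity, and add them up. Compare the mean CCS and compact fraction across replicates. Watching one state would hide movement between states.

6. Isolate an intense, low-charge ion whose measured mobility is compact.

The evidence for this is narrow and does not extend to unfolding curves, so check your own system. CCS should barely depend on sodium adduct count within a charge state, and a folded protein of similar mass should not expand with salt. If you have enough material, NMR should show slower diffusion at higher salt. Coarse-grained simulations can also check the direction. Because the ions are kinetically trapped, report relative population shifts and avoid claiming exact solution structures.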